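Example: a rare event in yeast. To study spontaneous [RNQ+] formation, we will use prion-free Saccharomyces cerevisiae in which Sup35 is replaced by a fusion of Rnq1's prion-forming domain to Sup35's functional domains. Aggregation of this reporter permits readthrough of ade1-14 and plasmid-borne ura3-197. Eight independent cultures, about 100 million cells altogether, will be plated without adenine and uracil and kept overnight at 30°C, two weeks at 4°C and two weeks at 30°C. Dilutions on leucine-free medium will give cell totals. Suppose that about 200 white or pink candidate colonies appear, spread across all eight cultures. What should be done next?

Two hundred colonies from 100 million cells give a candidate frequency of about 2 × 10⁻⁶. The selection, however, detects readthrough, whatever its cause.

Requiring both adenine and uracil independence largely removes simple revertants, since two separate reversions would be needed. It does not remove single mutations that affect both markers, such as suppressor tRNAs or partial defects in Sup45 or the reporter's Sup35 domain. Such mutations could plausibly occur at roughly 10⁻⁷ to 10⁻⁶ or more per cell, close enough to the observed frequency to account for a substantial share. They can also give white or pink colonies. Finding candidates in all eight cultures argues against a single jackpot, but does not distinguish mutants from prions.

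The next step is therefore to establish which candidates carry a prion. All of them, or a random sample from each culture covering both colours, should be purified and passaged nonselectively with and without about 3 to 5 mM guanidine hydrochloride, which inhibits Hsp104. They should then be scored on guanidine-free medium. Prion isolates should become stably red and adenine-requiring, whereas suppressor mutants should retain readthrough. Uracil scoring requires confirmation that the plasmid is still present. Representative curable isolates should be checked for reporter aggregates by sedimentation or semi-denaturing agarose electrophoresis, ideally with transmission by cytoduction.

Each culture's count should then be multiplied by its confirmed fraction and divided by its viable, plasmid-bearing cell total. Until then, 2 × 10⁻⁶ is only the frequency of readthrough candidates and may overstate the prions recovered.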